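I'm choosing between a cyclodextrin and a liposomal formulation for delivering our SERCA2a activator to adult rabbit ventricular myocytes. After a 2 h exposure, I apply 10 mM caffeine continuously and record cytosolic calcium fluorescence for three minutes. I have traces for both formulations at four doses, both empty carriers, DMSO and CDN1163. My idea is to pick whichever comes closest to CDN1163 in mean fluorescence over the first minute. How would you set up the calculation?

A one-minute average mixes how much calcium was released with how long it lingered, so I would separate the two.

1. Find each cell's amplitude by subtracting baseline from peak. Divide by the mean amplitude for its matching vehicle from the same isolation, and multiply by 100.
2. For every cell, measure how long the signal takes to lose half that amplitude after peaking. Give a lower bound if it never does.
3. Plot both against dose. Mark conditions with over twice their vehicle's half-decay as confounded, adjusting this untested threshold for your variability.
4. Choose the formulation with the best amplitude gain among unmarked doses.

Don't aim to match CDN1163. In HL-1 cells it boosts the peak, but high doses also prolong decay by roughly an order of magnitude, which SERCA activation need not do. Matching its average could therefore select for impaired calcium removal. Slower Na⁺/Ca²⁺ exchange is the suspected explanation, but it is unproven, and the effect may not carry over to rabbit cells. Compare your CDN1163 and DMSO half-decays to find out.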